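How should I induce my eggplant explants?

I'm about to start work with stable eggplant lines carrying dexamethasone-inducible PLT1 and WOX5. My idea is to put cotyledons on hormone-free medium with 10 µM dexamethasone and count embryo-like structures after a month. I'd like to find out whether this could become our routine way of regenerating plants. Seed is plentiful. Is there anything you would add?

Best answer: Try three ways of delivering the inducer, and judge them by rooted plants per explant. Divide matched cotyledons among continuous dexamethasone medium, seven days on it followed by plain medium, and dexamethasone-loaded alginate beads. Use 10 µM in all three, with several plates each, plus solvent-only beads as a control.

In stable Moneyberg+ tomato, your setup covers explants with globular structures that never reach the cotyledonary stage. Beads give fewer embryos, but those can make plants. Eggplant may or may not behave alike, and your proposed count would make that failure look like success.

For beads, let 10 µl drops of sterile 1.6% alginate fall into excess 1% calcium chloride. Soak them for over an hour in liquid culture medium, then in the same medium with dexamethasone (two hours is a guess). Put one on each cotyledon's upper face, on plates lacking hormones and inducer.

Should nothing outperform the control, check transgene induction. Stay with continuous medium if it clearly beats the control and neither alternative clearly beats it. Otherwise, adopt the better of pulse and beads.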